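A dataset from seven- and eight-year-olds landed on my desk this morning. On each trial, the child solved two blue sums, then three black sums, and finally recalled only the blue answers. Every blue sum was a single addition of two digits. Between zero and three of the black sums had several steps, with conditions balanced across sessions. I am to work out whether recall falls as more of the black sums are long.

Children remember answers from multi-step sums less well than answers from short ones. That can conceal forgetting when delay conditions differ in their share of long-sum answers. Here, though, every remembered answer comes from a single addition, whatever follows it, so I have no own-length cost to separate out. The usual analysis will do. I will score against each child's stated answers and run a logistic regression on the number of long black sums, with child, position and session terms. The slope will reflect both delay and interference.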